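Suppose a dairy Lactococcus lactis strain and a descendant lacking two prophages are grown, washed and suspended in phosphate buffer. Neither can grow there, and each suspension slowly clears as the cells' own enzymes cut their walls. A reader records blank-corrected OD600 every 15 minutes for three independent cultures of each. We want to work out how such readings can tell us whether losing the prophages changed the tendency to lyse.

Turbidity roughly tracks intact cells, so percentage lysis is L = 100 × (1 − ODt/OD0). Assuming, for illustration, a constant lysis rate k, two strains differ by 100 × [exp(−k₁t) − exp(−k₂t)].

This gap vanishes when both rates are tiny, as can happen in plain buffer at 30 °C. It also vanishes when the rates converge, as when Triton X-100 overrides a membrane-dependent difference. We therefore need faster lysis without detergent, which warming can supply.

Because the membrane explanation is unproven, test 30 and 37 °C, each with and without 0.05% Triton. Compare strains within conditions against replicate variation, making detergent-free 37 °C a main comparison.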